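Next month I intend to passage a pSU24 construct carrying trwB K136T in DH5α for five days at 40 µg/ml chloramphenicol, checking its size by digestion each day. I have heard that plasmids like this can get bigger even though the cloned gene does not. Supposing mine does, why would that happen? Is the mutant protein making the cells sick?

The extra length comes from the host. Its insertion sequence IS10 lands 53 bp ahead of the cat coding sequence and adds 1.3 kb to the backbone. K136T constructs are susceptible, and chloramphenicol pressure drives the accumulation of the longer form.

The reason is less certain. A likely explanation is that the insert leaves cells short of chloramphenicol acetyltransferase, and that a promoter facing out of IS10 restores their resistance. However, neither a burden from the mutant nor a rise in cat expression has been demonstrated, and the drug might instead stimulate transposition. A larger band would therefore not tell you that the protein is harmful.

Less drug helps under either explanation, so replace your 40 µg/ml with 10 µg/ml in all plates and broth, beginning at transformation. Keep the daily digests, run the starting DNA beside them, and watch the backbone fragment. If it grows, sequence upstream of cat and try restarting from an unaffected clone. Run all five days at 10 µg/ml.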